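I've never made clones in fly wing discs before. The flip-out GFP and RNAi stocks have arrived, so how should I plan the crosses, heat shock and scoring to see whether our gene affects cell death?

I'd induce sparse clones in early larvae and stain for cleaved Dcp-1 two to three days later. Check first that your flip-out stock carries hs-FLP.

1. Cross about ten hs-FLP; actin flip-out GAL4, UAS-GFP virgins to five RNAi males at 25°C, alongside a control such as luciferase RNAi.
2. Collect eggs for 6 to 12 hours.
3. About 48 hours after laying, heat shock in a 37°C water bath with the food fully below the waterline. Try 8, 12 and 15 minutes, aiming for a few separate clones per disc.
4. Dissect GFP-positive wandering larvae, selecting against any balancers with larval markers. Fix in 4% formaldehyde for 20 minutes and stain with anti-Dcp-1 and DAPI, leaving discs on inverted carcasses until mounting.
5. Image 10 to 15 discs per genotype through their full depth, since dying cells drop basally.
6. Score the Dcp-1-positive fraction of area in the whole pouch and inside and outside pouch clones, plus clone size and number, treating each disc as a replicate.
7. Compare each measure with its counterpart in identically heat-shocked control discs. Clones can trigger death in their neighbors, so using the surrounding GFP-negative tissue as your baseline could hide an effect or even make a harmful knockdown look protective.

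If knockdown clones are missing, they may already have died, so shock at 72 hours and look 24 to 48 hours later, or coexpress p35. Death concentrated at clone borders suggests cell competition. Confirm any hit with a second, nonoverlapping RNAi.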